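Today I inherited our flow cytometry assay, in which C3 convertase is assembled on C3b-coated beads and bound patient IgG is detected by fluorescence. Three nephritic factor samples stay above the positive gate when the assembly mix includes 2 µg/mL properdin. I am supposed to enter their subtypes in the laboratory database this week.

Beads report binding, just as plates do. An antibody whose activity is suppressed by circulating properdin can still clear my gate at this low dose, so these samples need not be independent.

I will measure convertase stabilization by two-step hemolysis, mixing each serum equally with normal serum, with and without properdin blockade and with matched controls. Activity either way means independent, activity only under blockade means inhibited, and activity only without blockade means dependent. For support, I will titrate properdin on the beads and compare half-maximal inhibition with functionally typed references.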